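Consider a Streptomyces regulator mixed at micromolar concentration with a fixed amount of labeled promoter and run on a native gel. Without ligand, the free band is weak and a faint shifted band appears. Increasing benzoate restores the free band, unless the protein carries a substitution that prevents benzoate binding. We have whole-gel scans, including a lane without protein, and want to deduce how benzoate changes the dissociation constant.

Begin with conservation of probe. Each molecule ends up free (F), in discrete complex (C), in the well (W), smeared (S), or missing (M). Divide signals by the protein-free lane's total, since normalizing within lanes would force M to zero. Then

M = 1 − F − C − W − S,

and adding benzoate gives

ΔF = −ΔC − ΔW − ΔS − ΔM.

Reading ΔF as release assumes that the last three terms vanish. If benzoate prevents nonspecific precipitation, W or M falls, and F rises even when ΔC = 0. Both routes begin with benzoate binding, so the substitution blocks both and distinguishes neither.

Next, Kd = P × F/C, where P is free soluble protein. Substituting 1 − F for C counts precipitate as binding, so its disappearance looks like lost affinity. Precipitation also leaves P unknown.

The procedure follows. Measure each pool to see which supplies ΔF. Adjust protein, salt, or detergent until centrifugation removes little, then titrate the cleared solution by thermophoresis. Accept weakening only if Kd(benzoate)/Kd(no ligand) rises clearly beyond replicate uncertainty and a nonbinding analogue's ratio.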